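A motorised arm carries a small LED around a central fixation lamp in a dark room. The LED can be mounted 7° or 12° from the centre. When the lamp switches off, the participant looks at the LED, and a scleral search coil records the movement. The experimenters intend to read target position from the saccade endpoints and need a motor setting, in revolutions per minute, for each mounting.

The natural first choice is something safely under attention's tracking limit of about 120 rpm, perhaps 60. Yet at the outer mounting, that would leave saccades about a third short. Attending to a light does not guarantee landing on it, so the setting must be derived from the response.

At N rpm and radius R, the LED sweeps v = 2πRN/60 degrees per second. The saccade has amplitude gR, where the gain g is approximately 0.39 + 0.56 exp(−0.010v). This loss appears to involve saccade programming, so a precise coil simply records it faithfully.

Requiring g ≥ 0.85 gives exp(−0.010v) ≥ 0.46/0.56, so v cannot exceed about 20°/s. Substitution yields N ≤ 60 × 20/(2πR), or roughly 190/R. Set about 27 rpm for the inner mounting and 16 for the outer, or 16 for both if they must match.

The curve is only a starting estimate, and its transfer across radii is less certain than the undershoot itself. Test each mounting at rest and around its limit, extinguishing the LED as the saccade starts and counting short responses, then adjust the motor.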